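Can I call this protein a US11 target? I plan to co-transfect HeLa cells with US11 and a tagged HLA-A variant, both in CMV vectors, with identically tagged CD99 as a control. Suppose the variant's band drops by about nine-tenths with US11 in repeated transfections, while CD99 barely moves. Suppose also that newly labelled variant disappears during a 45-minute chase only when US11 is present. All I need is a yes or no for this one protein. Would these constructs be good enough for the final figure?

Keep your constructs and, given those results, report that US11 directs degradation of the variant.

The time to worry about this design is when little or nothing disappears. In HeLa cells, MHC class I expressed from the strong CMV promoter can remain largely stable even though US11 binds it, so a sensitive protein looks resistant. Weak loss therefore calls for a retest with less substrate.

In your case, about nine-tenths of the protein would already be gone while the control held steady. High expression plainly would not be hiding the response, and a weaker promoter would give you the same yes.

Prepare the figure in the usual way.

1. Transfect your normal substrate dose with and without US11, making up total DNA with promoterless filler so that the paired wells are comparable.

2. Harvest the wells together, and quantify the bands within the linear range of detection.

3. For both the variant and CD99, divide the signal with US11 by the signal without it. Then calculate specific loss as 1 − (variant ratio ÷ CD99 ratio). This corrects for general effects on expression of a tagged protein.

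4. Show the pulse-chase beside the blot. A 30-minute label with chases of 0 and 45 minutes is suitable. Express each 45-minute signal as a fraction of its own starting signal, and compare the fractions with and without US11. This shows that the lower band intensity reflects turnover.

If you later want to rank this variant against other substrates, also test them at the levels they reach where US11 normally acts, because a high effector-to-substrate ratio may hide selectivity. Your present question needs no such ranking. With strong, specific loss confirmed by a chase, stay with CMV and call the variant a target.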